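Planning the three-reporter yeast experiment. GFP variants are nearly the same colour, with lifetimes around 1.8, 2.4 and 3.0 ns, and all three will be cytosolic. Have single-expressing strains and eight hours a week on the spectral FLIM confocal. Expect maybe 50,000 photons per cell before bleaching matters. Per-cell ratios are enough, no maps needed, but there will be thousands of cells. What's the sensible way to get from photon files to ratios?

I'd pool each cell's photons into one histogram and fit it as a mixture of three measured templates by Poisson maximum likelihood. With only the amplitudes free, thousands of cells take minutes, and you don't need a neural network.

- Build templates from a few hundred cells of each single-expressing strain, plus an untagged strain for autofluorescence. Match the medium, growth phase and temperature, since GFP lifetimes depend on their surroundings.
- Read the files with ptufile or sdtfile, as appropriate, and segment the intensity images with Cellpose or YeaZ. Exclude dead and saturated cells.
- Bin each cell into about 64 time bins and 4 to 8 spectral channels, dropping dim ones. With colours this close, slight spectral mismatch with the templates can be read as composition. Try scaling the summed model to each channel's own count, so only decay shape sets the ratios.
- Fit non-negative amplitudes, constraining autofluorescence and background from the controls. Save uncertainties and fit deviance alongside the fractions.
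- Convert photon shares to abundance with brightness factors from strains expressing each variant from the same promoter and locus.

The weak point is the 2.4 ns reporter, which looks much like a blend of the other two. From lifetime alone at 50,000 photons, expect roughly 7 to 10 percentage points of uncertainty on its share and about half that on the others. Before committing microscope time, mix photons from held-out single-strain cells in known proportions and fit those. This captures real cell-to-cell lifetime variation, which may matter more than photon noise. It can't reveal spectral mismatch in real mixtures, though. Channel scaling costs precision and may not help in cells, so compare fits with and without it on known lysate blends, using lysate templates, and on co-expressing strains of known ratio if available.

If that precision is inadequate, fit populations jointly for condition averages. If you need tighter values for individual cells, swap the middle reporter for a different colour.

Use 40 MHz if available, and keep count rates in the brightest pixels below your system's pile-up limit. At an average 500,000 counts per second, a field of 100 cells takes about ten seconds, so eight hours is ample. Spend the first part of each session on the single strains and a reference dye, because timing drift of a few tens of picoseconds will bias the ratios.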